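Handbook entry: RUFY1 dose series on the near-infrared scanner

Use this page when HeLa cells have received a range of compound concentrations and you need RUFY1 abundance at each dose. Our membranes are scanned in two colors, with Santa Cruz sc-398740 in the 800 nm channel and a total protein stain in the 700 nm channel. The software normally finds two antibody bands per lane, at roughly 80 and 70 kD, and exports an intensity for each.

Fluorescence records where an antibody binds, whichever protein it has bound. With sc-398740, the lower HeLa band resists RUFY1 knockdown and is non-specific, although its size suits the short isoform. A wide linear range cannot correct that.

1. Delete the 70 kD box and keep the 80 kD box. Combining them flattens the dose response. If they start equally bright and the lower stays constant, an 80% loss reads as 40%.
2. Sample background clear of the lower band, because an automatic border touching it subtracts too much. If the bands overlap, repeat with a longer gel run.
3. Calculate area × (band mean − background mean), then divide by the lane's total protein signal to correct for loading.
4. Divide by the vehicle mean from that membrane, since intensities vary between blots.
5. Record the result as long-isoform RUFY1, because the short form goes unmeasured.
6. Test each antibody lot against a knockdown of all isoforms, as existing validation is sparse. A large remainder in your box suggests incomplete depletion or unrelated signal.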